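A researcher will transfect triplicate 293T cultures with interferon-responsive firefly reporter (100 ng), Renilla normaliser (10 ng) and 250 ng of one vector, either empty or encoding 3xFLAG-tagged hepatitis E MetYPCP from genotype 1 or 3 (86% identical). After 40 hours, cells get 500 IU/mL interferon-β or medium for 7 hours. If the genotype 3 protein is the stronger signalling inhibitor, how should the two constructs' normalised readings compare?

I expect interferon-β to raise firefly strongly in the empty-vector wells, while Renilla tracks transfection and general expression. An inhibitor of signalling therefore lowers the stimulated firefly/Renilla ratio, and a stronger one lowers it further.

What gives me pause is that equal DNA need not yield equal protein, and Renilla cannot correct for differences in the stability of the two fragments. At 86% identity they could accumulate differently. Still, they are homologous fragments with the same vector, tag and dose, so I have no particular reason to expect a large gap. Direction matters too. If genotype 1 were expressed less well, it would look weaker still, exaggerating the expected difference without reversing it. To reverse the order, genotype 1 would have to be abundant enough to outweigh its lower potency, and nothing here points to that. An anti-FLAG blot of parallel wells would be needed to attribute an observed gap to potency per molecule, but it does not alter the prediction.

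I also wonder whether overexpression could let both proteins suppress the reporter completely, hiding the difference. That would require even the weaker one to block nearly all signalling from a substantial interferon dose, which seems unlikely.

So I expect the genotype 3 construct to give a lower interferon-stimulated firefly/Renilla reading than genotype 1, and a smaller fold induction over its medium-only wells. Genotype 1 should lie between genotype 3 and empty vector, or close to empty vector if it barely inhibits. Unstimulated readings should be low and broadly similar for all three.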